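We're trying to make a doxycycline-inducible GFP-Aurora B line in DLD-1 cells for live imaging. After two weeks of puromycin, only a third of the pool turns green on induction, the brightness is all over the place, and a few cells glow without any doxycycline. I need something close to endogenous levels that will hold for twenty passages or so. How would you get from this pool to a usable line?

I'd sort the pool and then pick single clones, which takes about six to eight weeks. Your variation is typical of mixed integration sites and copy numbers, and more puromycin won't fix it, because resistance doesn't guarantee inducibility.

1. Freeze some pool and move to tetracycline-free serum, since ordinary serum can cause leakiness. If the transactivator is on a separate vector, select for that too.
2. Sort uninduced cells and keep the GFP-negative ones, using parental cells to set the gate.
3. After recovery, induce with 100 ng/mL doxycycline for 24 hours. Sort dim to moderate single cells into three or four 96-well plates containing 50% conditioned medium, and expand without doxycycline. Without a sorter, plate at 0.5 cells per well and screen more clones.
4. Image about 24 clones with and without induction. Keep those that are dark without it and uniformly green with it, with signal at inner centromeres in metaphase, then the midzone and midbody.
5. Titrate the best six from 1 to 100 ng/mL for 24 to 48 hours. Blot for Aurora B to compare the fusion, near 67 kDa, with endogenous protein, near 40 kDa. Favour clones that match endogenous levels near their plateau, because partial induction is often patchy.
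6. Check mitotic timing, segregation errors and DNA content against the parental line. Keep two or three clones, test for mycoplasma and freeze ten early vials of each.

Maintain them in puromycin without doxycycline, recheck induction every five passages, and thaw a new vial if it drifts. Compare brightness between mitotic cells, since Aurora B is degraded after mitosis and even a good clone looks uneven in interphase.

If clones keep silencing, remake the line in DLD-1 Flp-In T-REx cells, which give integration at one defined site. If you don't actually need inducibility, a CRISPR knock-in of GFP is the best route to native levels.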